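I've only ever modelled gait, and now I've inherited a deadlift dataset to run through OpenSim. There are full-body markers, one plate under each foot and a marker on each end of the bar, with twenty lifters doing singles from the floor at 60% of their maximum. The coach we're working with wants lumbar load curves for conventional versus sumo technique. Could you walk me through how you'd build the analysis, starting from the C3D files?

I'd use your gait pipeline with a lifting model and hand forces added, finishing with joint reaction analysis. Get one lifter working in both styles before batching.

1. Convert the C3D files to TRC and MOT with ezc3d, checking axes, units and centres of pressure. Filter markers and forces at the same cutoff, around 6 Hz.
2. Choose a model with lumbar joints and detailed trunk muscles, such as the Lifting Full-Body model on SimTK. Gait2392's trunk is too crude. Check that joint ranges and muscle moment arms hold up in deep flexion and the sumo stance.
3. Scale and run inverse kinematics, aiming for RMS errors under 2 cm. Watch for front pelvic markers disappearing at the bottom.
4. Get each bar mass from the records. Calculate its force from the midpoint of the bar markers, with a downward component of mass times the sum of gravity and upward acceleration, and apply half at each hand as an external load.
5. Analyse from the weights leaving the floor to lockout. Before that, the floor carries part of the load, and bar flex can make the end markers misleading, so check liftoff against the force plates.
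6. Run inverse dynamics and inspect residuals. A vertical residual near bar weight means the hand forces are missing, and twice that suggests a sign error. Applying the full bar force too early may inflate or shift the first lumbar peak. Evidence on this is mixed, so check that the peak vertical pelvis residual, as well as its RMS, stays below 5% of the corresponding net external force. If it spikes at liftoff, revisit step 5 and treat that peak as provisional.
7. Run static optimisation. Generic muscles are often too weak for lifters, so raise their strength, identically for both styles, until lumbar reserves are small.
8. Run JointReaction with those muscle forces, expressing L5/S1 loads in the sacral frame and checking its alignment with the disc.

Give the coach time-normalised extensor moment, compression and shear curves, paired if lifters did both styles. Expect compression of roughly 5 to 10 kN, depending on load. Static optimisation misses bracing, so trust the comparison more than the absolute values. If it won't behave, the net moment curves alone make a defensible comparison.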